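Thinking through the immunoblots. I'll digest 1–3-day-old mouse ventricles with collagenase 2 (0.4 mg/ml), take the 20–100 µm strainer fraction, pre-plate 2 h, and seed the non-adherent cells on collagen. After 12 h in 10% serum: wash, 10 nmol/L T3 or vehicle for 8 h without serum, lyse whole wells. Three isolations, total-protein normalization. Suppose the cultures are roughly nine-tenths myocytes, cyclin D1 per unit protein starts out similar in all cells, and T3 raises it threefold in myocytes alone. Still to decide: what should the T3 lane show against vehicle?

A whole-well lysate pools every attached cell, so the normalized cyclin D1 signal is an average weighted by each cell type's share of the protein. Pre-plating removes many of the fast-attaching fibroblasts, but the remaining non-myocytes still contribute their baseline cyclin D1 to both lanes.

The question is whether that unresponsive fraction dilutes the effect enough to matter. It would if non-myocytes supplied much of the protein or began with far more cyclin D1. Here they are about a tenth of the cells and start at a similar level per unit protein. They also have little opportunity to overgrow during 12 h in serum and 8 h without it, and both treatments come from the same isolation.

Setting vehicle to 1, myocytes contribute 0.9 and other cells 0.1. After T3, the sum is (0.9 × 3) + (0.1 × 1) = 2.8. If myocytes hold somewhat more protein per cell, the value moves slightly closer to 3. Eight hours of T3 should change total protein too little to disturb the normalization appreciably.

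The T3 lane should therefore show a clearly stronger cyclin D1 band, at about 34–36 kDa, with roughly 2.8 times the vehicle signal. The gap between 2.8 and 3 is smaller than ordinary blot variation. I'll quantify within the linear range, express each T3 sample relative to its own isolation's vehicle, and expect a nearly threefold rise across the three pairs.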